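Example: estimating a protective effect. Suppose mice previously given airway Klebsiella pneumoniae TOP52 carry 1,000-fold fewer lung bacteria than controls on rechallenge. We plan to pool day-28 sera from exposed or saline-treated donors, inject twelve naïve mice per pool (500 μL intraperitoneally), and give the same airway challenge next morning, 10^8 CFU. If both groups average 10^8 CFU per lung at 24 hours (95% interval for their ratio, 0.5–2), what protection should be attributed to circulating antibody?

Your estimate depends on whether the recipients get enough antibody for a fair test. Half a millilitre is large beside a mouse's roughly 1–1.5 mL of plasma, and intraperitoneal IgG is absorbed within hours and persists for days. Allowing for distribution into tissues, recipients should carry roughly a fifth to a third of the donor concentration at challenge, and pneumonia lets plasma proteins leak into the airspaces.

For that dilution to hide the main mechanism, a 1,000-fold effect would have to shrink to twofold or less. Even if log protection fell in proportion to concentration, you would expect roughly four- to tenfold fewer bacteria, outside your interval. A steep threshold is possible, but it is the less likely explanation. Separately, naïve recipients lack primed lung cells, so this tests what antibody does alone, and cannot exclude cooperation with those cells or a role for local IgA.

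I would attribute no detectable protection to circulating antibody alone. The estimate is a ratio of 1, with at most about a twofold reduction at the transferred level, or 0.3 log against the 3 logs seen after prior infection. Serum does not reproduce the protection at 24 hours, which points towards cellular or local immunity.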